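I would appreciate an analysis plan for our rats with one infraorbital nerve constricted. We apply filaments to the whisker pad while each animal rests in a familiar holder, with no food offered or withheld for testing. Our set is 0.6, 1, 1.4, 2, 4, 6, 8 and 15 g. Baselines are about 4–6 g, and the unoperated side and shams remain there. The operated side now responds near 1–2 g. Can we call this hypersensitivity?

Yes, the ordinary interpretation holds. Facial testing outgrows a 15 g set when rats rear and eat from the hand during stimulation, because thresholds then average about 16–32 g. Yours are resting without food, and their readings sit comfortably within the series. You have no reason to add 40 g filaments or feeding training.

A side difference can also deceive when the uninjured threshold rises after surgery. Your unoperated side is steady, and the operated side has actually fallen.

Continue with standard up-down testing. Begin at 2 g, choose the next weaker filament after a brisk withdrawal and the next stronger after none, and record six responses around the crossover. Convert these to grams with 10^(X + kδ), where X is log10 of the last force, k is Dixon's value for the sequence, and δ is 0.20 for your set. Keep the tester blinded, compare changes from baseline between constricted and sham rats, and report the decrease as mechanical hypersensitivity.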